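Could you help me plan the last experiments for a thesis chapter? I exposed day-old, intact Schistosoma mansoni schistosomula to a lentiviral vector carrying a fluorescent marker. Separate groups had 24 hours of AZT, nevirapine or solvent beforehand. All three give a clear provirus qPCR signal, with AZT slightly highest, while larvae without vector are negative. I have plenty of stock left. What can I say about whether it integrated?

Readings like yours can arise from plasmid carryover, unintegrated DNA or real integration that the drugs failed to block. In whole schistosomula, equal or somewhat higher signal under treatment is the working expectation. Poor AZT activation cannot be the full explanation, since nevirapine requires none, and trying a third drug class is unlikely to settle matters.

Start by splitting DNase-treated stock. Inactivate one portion for two hours at 65°C, dose larvae equally, and measure early and late cDNA after 24–48 hours, alongside your provirus assay. Only active vector should rise clearly above background.

Next, sequence junctions, since intact particles can deliver DNA that never integrates. Keep reads with the vector end and 30 or more uniquely mapped host bases at mapping quality 30. Remove duplicates, merge sites within 250 bases, and count separately those where the terminal CA touches host sequence. Expect these to be a small minority.

Heat sensitivity plus those junctions supports integration, though expression needs its own assay. The drug behavior is only thinly documented, so also try your stocks on mammalian cells. Inhibition there verifies the reagents without showing that they act in worms.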